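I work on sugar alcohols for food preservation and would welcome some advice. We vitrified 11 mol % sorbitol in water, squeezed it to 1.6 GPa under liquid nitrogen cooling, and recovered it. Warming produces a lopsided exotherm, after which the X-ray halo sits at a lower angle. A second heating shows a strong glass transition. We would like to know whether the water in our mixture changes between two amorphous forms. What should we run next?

What stands out is that your only glass transition comes from the second heating. A strong one there can follow either polyamorphism or simple relaxation, and both processes release heat and move the halo. You need the dense state's glass transition.

Prepare a series from water to concentrated sorbitol, and expose that transition by pressure annealing. Try 175 K at 1.9 GPa, followed by decompression at 140 K to 0.15 GPa and a quench. Warm each sample barely past its exotherm without crystallizing it, anneal for 30 minutes around 128 K, cool, and rescan.

If the dense glass softens at a distinctly lower temperature than the expanded one, two forms are plausible. If both share one large step like concentrated sorbitol's, describe continuous relaxation. Then take diffraction patterns every 2 K. Coexisting halos support two forms, whereas drift favors relaxation only when calorimetry concurs, since broad halos blur together.

These settings may not transfer to sorbitol, and experience across labs is mixed. Check for yourself where the lower transition disappears.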